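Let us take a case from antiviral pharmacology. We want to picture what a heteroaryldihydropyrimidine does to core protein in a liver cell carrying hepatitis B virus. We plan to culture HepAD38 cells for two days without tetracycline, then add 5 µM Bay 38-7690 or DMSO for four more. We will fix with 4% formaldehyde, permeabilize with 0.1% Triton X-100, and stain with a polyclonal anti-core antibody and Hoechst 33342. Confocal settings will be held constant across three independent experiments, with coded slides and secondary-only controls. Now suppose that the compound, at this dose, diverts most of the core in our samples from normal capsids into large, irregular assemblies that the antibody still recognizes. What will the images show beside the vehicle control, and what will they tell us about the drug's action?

My first question is whether preparing the slides could create or erase clumps. Triton can extract poorly fixed soluble core, but formaldehyde comes first, and large assemblies should be especially well retained. Crosslinking might mask buried epitopes, giving bright rims or understating the amount of core, but it would have to block nearly all binding to hide structures that this polyclonal antibody recognizes. DMSO is matched, Hoechst arrives after fixation, and any residual tetracycline would lower expression in both arms.

I also wonder whether strong expression in HepAD38 could itself cause clumping. It would have to do so in the vehicle cells to spoil the comparison, and ordinary capsids are far too small to resolve individually. Abundant core may enlarge the drug-induced deposits, but misassembly follows from the compound binding between core dimers, which needs no engineered cell. I would therefore be cautious only about carrying their size and number over to infection.

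I expect diffuse or finely granular staining with vehicle, and large, bright, irregular foci with Bay 38-7690, probably prominent in nuclei, against a weaker diffuse signal. That would show that the drug redistributes core into aggregates, consistent with misdirected assembly, although the images would not resolve their structure or measure antiviral potency.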